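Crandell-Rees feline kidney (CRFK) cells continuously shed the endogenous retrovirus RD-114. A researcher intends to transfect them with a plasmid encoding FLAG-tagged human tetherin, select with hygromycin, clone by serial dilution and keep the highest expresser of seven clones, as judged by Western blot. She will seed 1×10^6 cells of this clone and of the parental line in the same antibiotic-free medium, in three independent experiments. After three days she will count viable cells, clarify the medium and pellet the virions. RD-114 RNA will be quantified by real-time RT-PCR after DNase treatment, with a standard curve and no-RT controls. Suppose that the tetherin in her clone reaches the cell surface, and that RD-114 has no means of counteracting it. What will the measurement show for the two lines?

Tetherin holds budding enveloped particles at the cell surface by anchoring in both the viral and cellular membranes. It needs no specific viral binding partner, so human tetherin can act on a feline retrovirus. With surface expression and no antagonist, retained RD-114 should stay with the cells or be internalised and degraded, leaving less in the clarified medium.

The clone also differs from its parent in having been transfected, selected and grown from a single cell. Could that history lower release by itself? Hygromycin inhibits translation, but it is absent during the comparison, and neither the resistance marker nor an ordinary plasmid backbone has a known reason to suppress RD-114. Clonal variation in proviral expression is plausible and could shift the size of the effect. However, the clone was chosen for tetherin level, independently of virus output, and it would have to be an unusually high producer to cancel strong restriction. An empty-vector line or cell-associated RD-114 RNA would refine the attribution without changing the prediction.

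Unequal growth would not cancel merely because seeding was equal. The viable counts address this, and a modest growth difference would be small beside the expected restriction.

Material from dead cells could also contribute unequally, since the cells contain both proviral DNA and viral transcripts. Clarification, pelleting and DNase remove much of this, and the no-RT controls reveal residual DNA. Some RNA in vesicles may remain and compress the difference, but in healthy cultures it is unlikely to mask it. Pelleting losses and standard-curve bias should be similar for both lines and largely cancel in the ratio.

The measurement should show substantially less RD-114 RNA in the pellet from the tetherin clone, both per culture and per viable cell. A fall of severalfold to tenfold or more is a reasonable rough expectation, with residual RNA still detectable. Tetherin-mediated retention would be the likeliest explanation.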